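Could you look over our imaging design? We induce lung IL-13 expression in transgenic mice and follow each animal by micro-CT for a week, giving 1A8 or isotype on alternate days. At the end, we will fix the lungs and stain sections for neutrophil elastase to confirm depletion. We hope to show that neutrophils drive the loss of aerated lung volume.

Count eosinophils in those sections too, using major basic protein staining. In type 2-inflamed lungs they can carry Ly6G and be lost with 1A8, so clearer scans and fewer neutrophils would not identify the responsible cell.

If eosinophils drop relative to isotype, scan an anti-CCR3 group with its own control, confirming that neutrophils survive and eosinophils fall at least as far. Improvement with 1A8 alone supports your hypothesis. Improvement with both leaves it open, and giving 1A8 to mice already lacking eosinophils would be the next test.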